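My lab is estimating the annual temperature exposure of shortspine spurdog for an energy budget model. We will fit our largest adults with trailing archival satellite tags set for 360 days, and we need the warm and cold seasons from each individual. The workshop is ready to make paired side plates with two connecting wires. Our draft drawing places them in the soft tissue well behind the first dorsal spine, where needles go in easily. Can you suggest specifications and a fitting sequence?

Order plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and 1 mm braided nylon. More importantly, redraw the position. In common spurdog, that soft muscle can let wires escape after a little over half a year, leaving a model like yours without whole seasons. The front wire needs to sit in the spine's cartilaginous base.

1. Establish a safe path on a carcass as large as your animals, because no depth has been specified.
2. Centre the front plate holes over the base of the first dorsal spine.
3. Pass a hollow needle through that firm cartilage from side to side, sparing the hard spine and the vertebral column beneath.
4. Add a parallel needle through muscle one hole spacing behind, draw both wires through and secure the plates.
5. Size the loop for fin clearance with little slack.

The approach has limited support, all from large common spurdog, and your fish may be smaller. Start with a full-year pilot, checking recaptures for shifted wires and early tags for attached plates.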